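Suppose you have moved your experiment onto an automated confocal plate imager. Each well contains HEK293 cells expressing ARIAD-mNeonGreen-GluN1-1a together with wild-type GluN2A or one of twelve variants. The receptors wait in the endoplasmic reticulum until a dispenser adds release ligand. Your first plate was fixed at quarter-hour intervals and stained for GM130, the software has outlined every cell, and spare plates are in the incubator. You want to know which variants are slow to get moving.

Most of us would ask the software for receptor overlap with GM130, but that requires cargo to pile up in the Golgi. Wild-type GluN1/GluN2A reaches the surface within an hour without detectably doing so. Expect a flat curve from healthy and retained receptors alike, however many wells you image.

So take a spare plate and give each variant 1 µM ligand for 60 minutes, leaving matching wells untreated. Fix for seven minutes in 4% paraformaldehyde. Keep detergent out of the plate washer, stain with anti-mNeonGreen and a far-red secondary, and refix. Have the software divide far-red by green for each whole cell, after subtracting background, and normalize to released wild type. Collect at least 50 cells per condition across independent transfections, then analyze the logarithms by variant and ligand.

Now, laboratories disagree about that flat curve, so test it on your imager. Include GluN1/GluN3A, which should gather in the Golgi by 30 minutes. If it does, while wild-type GluN1/GluN2A stays flat yet surfaces, trust the surface stain.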